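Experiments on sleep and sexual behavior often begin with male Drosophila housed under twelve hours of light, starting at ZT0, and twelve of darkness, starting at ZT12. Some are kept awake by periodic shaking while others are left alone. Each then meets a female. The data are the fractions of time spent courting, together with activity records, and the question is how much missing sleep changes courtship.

Consider what a shaken male brings to the assay. He has been disturbed for L hours, ending at time T, with the motor running s seconds per minute. His mechanical exposure is therefore M = L × s/60 hours. His courtship may reflect sleep loss, time of day and M.

Start with L and T, which matter most. It seems natural to cover just the night, but ZT12-ZT0 leaves morning courtship roughly intact. The same length at ZT16-ZT4 reduces it, while 16 hours, at ZT8-ZT0 or ZT12-ZT4, impairs it severely. An overnight null thus calls for a longer or later window. Choose 16 hours at s = 15 for a strong deficit, or run all four windows to map it, with undisturbed controls at each end time. Moving the window moves the test too, so those influences remain entangled. Masking by dawn arousal is only an untested explanation.

Next, keep recovery equal. Begin a 10-minute assay about half an hour after shaking ends, using around 24 males per group.

Now notice that raising L also raises M. To separate them, fix M and T while shortening L, which requires s₂ = s₁ × L₁/L₂. The partner for ZT12-ZT4 at 15 seconds per minute is consequently ZT20-ZT4 at 30. Both give M = 4 hours, so much better courtship after the short window implicates prolonged sleep loss. Males shaken the previous day would match M but gain a night to recover.

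Finally, L is only a machine setting, so verify its effects. In parallel flies, measure lost sleep and rebound against the corresponding hours before deprivation. Flies can lose hours without rebounding, so loss alone does not prove high sleep need. Check that males still walk, even if slowly.

State conclusions for the schedule used. The evidence is narrow, so pilot your own strain, chambers and target females, and do not extend the pattern to female receptivity.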